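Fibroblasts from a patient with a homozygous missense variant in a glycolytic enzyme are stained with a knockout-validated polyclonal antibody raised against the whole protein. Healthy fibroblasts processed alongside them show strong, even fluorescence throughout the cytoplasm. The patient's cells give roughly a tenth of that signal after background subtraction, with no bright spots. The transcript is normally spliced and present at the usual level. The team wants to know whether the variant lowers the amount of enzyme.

Immunofluorescence brightness depends on local concentration, so a scarce protein may be visible only where it is gathered together.

**1. When does this make weak staining unreliable as evidence of loss?**

It does so when the normal signal depends on confinement to a small compartment. Endogenous ATP7A, for example, is seen mainly in the trans-Golgi network, and a variant that disperses can vanish from the image without declining in amount. With normal transcript, one would suspect mislocalisation and use a Western blot to distinguish it from degradation.

**2. Does that concern apply to this enzyme?**

It does not. The healthy cells stain strongly with the enzyme already spread throughout the cytoplasm. There is no concentrated pool whose dispersal could erase the signal. A single substitution is also unlikely to abolish recognition by this polyclonal antibody.

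**3. How should the team proceed?**

They should compare background-subtracted whole-cell fluorescence at matched settings across replicate cultures and report that the enzyme is substantially reduced. Since the RNA is normal, instability is a reasonable next hypothesis to test.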